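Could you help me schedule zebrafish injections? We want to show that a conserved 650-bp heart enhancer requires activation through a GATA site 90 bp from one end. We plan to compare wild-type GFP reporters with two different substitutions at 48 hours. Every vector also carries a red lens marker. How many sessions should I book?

Failed injections are the usual worry, but your lens marker will identify embryos carrying the construct. What affects the calendar more is that both mutants leave a broken component among working ones. Such a component may stall the whole group even when its absence would be tolerated, and replication would only repeat that result.

Your GATA site could thus look indispensable when it isn't. In a mouse limb enhancer, several substitutions can abolish activity that survives deletion of the region. For fish, that is only a suspicion to check.

Book a first round for five constructs: your three, plus truncations removing about 130 and 200 bp from that end. Reserve a second in case the substitutions are dark but a truncation glows. Use it to invert 50–80 bp around the site, with and without a substitution, since activity in both would favour local disruption. Before dismissing an activator, especially without rescue, allow a third for mutating neighbouring sites alone and with the substitution, because truncation may also have removed a repressor.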